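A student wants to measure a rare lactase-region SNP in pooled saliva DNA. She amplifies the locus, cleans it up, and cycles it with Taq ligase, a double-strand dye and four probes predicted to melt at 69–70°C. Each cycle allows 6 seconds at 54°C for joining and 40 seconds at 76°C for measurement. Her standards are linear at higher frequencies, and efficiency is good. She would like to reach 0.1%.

Question 1. Which setting should she examine first, and why?

She should reduce the measurement hold to her instrument's reliable minimum. Although 76°C looks too hot for annealing, the enzyme remains active and probably seals probes that touch wild-type DNA or each other fleetingly. Those products become templates. Ten additional seconds can make the smallest detectable and quantifiable frequencies about three times higher.

Question 2. What should she change about the probes?

She should shorten one on each strand until it melts around 65–67°C, leaving its neighbour alone. This should make it rarer for both to be bound during measurement. The joined product must still melt at least 10°C above the probes.

Question 3. How will she know whether it helped?

Good efficiency cannot tell her, and the expected benefit rests on little evidence. For each condition, she should fit Ct = a + b × log10(frequency) to standards and obtain the mean threshold cycle m and standard deviation s of about 25 wild-type samples. She then minimises 10^((m − ks − a)/b), where k is 3 for detecting and 10 for quantifying.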